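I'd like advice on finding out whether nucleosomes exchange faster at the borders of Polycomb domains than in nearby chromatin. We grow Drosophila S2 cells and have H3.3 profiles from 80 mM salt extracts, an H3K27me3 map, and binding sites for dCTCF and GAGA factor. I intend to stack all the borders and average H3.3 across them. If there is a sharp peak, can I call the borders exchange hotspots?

Base the exchange claim on metabolic labeling of newly made histones in S2 cells, for example CATCH-IT. H3.3 abundance reflects both deposition and removal, and here it can point the wrong way. At dCTCF-bound borders and several other border classes in these cells, average low-salt H3.3 peaks just on the active side, exactly where labeling falls below its surroundings. At GAGA factor sites, both signals rise.

First, split your borders by the proteins bound within 1 kb, because a single stack could hide those opposite behaviors. Next, orient each class by its active side and average H3.3 and labeling across the borders and their flanks. Plot nucleosome density beside them. The positions with the dip are depleted of nucleosomes, which could itself lower labeling, so don't turn the dip into a claim that each nucleosome lasts longer.

Wherever H3.3 rises and labeling does not, draw no turnover conclusion from H3.3. For your dCTCF borders, write "H3.3-enriched" and leave "exchange hotspots" out.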